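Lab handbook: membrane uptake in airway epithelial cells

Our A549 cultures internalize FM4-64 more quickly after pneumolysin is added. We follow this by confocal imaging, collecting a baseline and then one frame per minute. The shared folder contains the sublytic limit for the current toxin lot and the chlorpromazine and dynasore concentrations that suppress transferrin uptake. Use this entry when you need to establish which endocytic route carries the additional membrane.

The values in the folder describe single reagents. Simply combining them can mislead, because chlorpromazine can block uptake at a low pneumolysin dose yet increase damage and fail to block at a higher, otherwise sublytic one. Support for this is limited to glia and the mechanism is unsettled, so check it in A549 cells.

1. Prepare a range of toxin doses, such as the sublytic limit and one half, one quarter and one eighth of it. Use our own titration, since hemolytic units predict sensitivity poorly across cell types.

2. At each dose, image vehicle, inhibitor-only, toxin-only and combined dishes in parallel. A transferrin test without toxin cannot reveal joint injury.

3. Measure permeabilization in every condition over the imaging period, as propidium iodide-positive cells divided by total cells. Never omit the combined dish, because your conclusion rests on those cells being intact.

4. Select doses that raise uptake while permeabilization remains under about 5% and is not increased by the inhibitor. Where cells are sensitized, go lower and compare at equal cytotoxicity. If stimulation vanishes before the added damage does, use a different inhibitor.

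5. Express each trace as F(t)/F(0). Divide toxin by vehicle, and the combination by inhibitor alone, to separate stimulated uptake from basal effects. Compare areas under these curves within a session.

6. Check that the inhibitor is still active, then seek agreement from unrelated treatments such as dynasore or potassium depletion. Each needs its own damage counts, since other manipulations can also sensitize cells. Calcium removal, for example, increases lysis.

7. Base the conclusion on intact cultures. Loss of inhibition that coincides with rising damage leaves the route unidentified at those doses. Independence requires several validated treatments to fail across doses, while consistent inhibition supports a route without proving it.

8. Name the cargo in your report, because pneumolysin itself may enter differently from the labeled membrane.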